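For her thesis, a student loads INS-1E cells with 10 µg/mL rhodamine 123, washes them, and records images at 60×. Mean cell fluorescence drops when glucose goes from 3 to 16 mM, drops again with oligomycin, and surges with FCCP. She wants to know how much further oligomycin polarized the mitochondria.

Most people would first measure the second drop. Why might that mislead?

Oligomycin can dim the quenched mitochondria, which dominate cell brightness, without changing potential. A normal FCCP surge cannot exclude this.

What should she measure?

She should spatially high-pass filter the movie, project its maximum over time, and select nuclear areas that mitochondria never visit. Their unfiltered intensity, background-subtracted and divided by baseline, reports potential semiquantitatively.

Which result would support extra polarization?

The nuclear signal must fall with oligomycin and rise with FCCP. Steady nuclei beside fading filtered mitochondria indicate an artifact.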